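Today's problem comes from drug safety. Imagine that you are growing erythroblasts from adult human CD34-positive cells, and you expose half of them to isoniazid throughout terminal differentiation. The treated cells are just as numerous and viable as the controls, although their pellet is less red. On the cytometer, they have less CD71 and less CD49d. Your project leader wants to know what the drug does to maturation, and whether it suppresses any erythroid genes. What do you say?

You may want to say that the treated cells are further along. But think about that pale pellet. Isoniazid interferes with vitamin B6, which ALAS2 needs to begin heme synthesis. When erythroblasts lack heme and accumulate iron, both markers can drop while the cells remain less mature. Isn't CD49d a second witness, since it is not a classical iron-regulated protein? No, because the same disturbance may move both, and it will do so each time you repeat the experiment.

So look at the cells, and let them settle the direction. Stain cytospins with May-Grünwald-Giemsa, hide the labels, and count proerythroblasts and basophilic, polychromatic and orthochromatic forms. Go by size and nuclear condensation, because cytoplasmic color depends on heme.

Next, look for iron with Prussian blue and a labile iron probe, in media with and without added iron. Five or more granules around at least a third of the nucleus make a ring sideroblast. Steady transferrin receptor mRNA cannot rule out loading.

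Then test your reading by bypassing the enzyme. Supply 1 mM 5-aminolevulinic acid during differentiation and stage again. If heme and mature forms increase while rings decline, you have support for a maturation defect caused by heme shortage. A redder pellet alone does not tell you the stage.

What about the genes? Sorting on these markers would carry the error forward. If treated cells lag, harvest untreated cells earlier, when they look no more mature than the treated ones, and do that for every assay. A deficit that survives is unlikely to be mere delay.

Finally, be modest. This reversal is known from ALAS2 mutants in one cell line, iron's role is unproven, and microscopy has errors too. With flow alone, say that the markers fell but may not track maturation. With slides, report any disagreement. Save the word "slower" for a time course.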